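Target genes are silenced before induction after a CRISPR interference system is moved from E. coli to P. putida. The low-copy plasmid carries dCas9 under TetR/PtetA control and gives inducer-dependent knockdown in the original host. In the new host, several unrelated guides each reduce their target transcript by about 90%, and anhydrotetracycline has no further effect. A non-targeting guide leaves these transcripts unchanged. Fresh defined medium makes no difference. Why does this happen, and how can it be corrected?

The likeliest cause is that dCas9 is already expressed without inducer. A TetR/PtetA cassette that is tight in E. coli can be almost fully on in P. putida, even on a low-copy plasmid. This varies between labs, and some cassettes with the same name regulate well, so test your exact cassette and backbone. With a constitutive guide, even a little dCas9 can saturate knockdown, leaving nothing for aTc to add. Your controls point to real, guide-directed silencing and make inducer contamination unlikely.

I would consider these causes in order:

- Repression has failed, possibly because TetR is too scarce. Confirm that tetR is on the plasmid and was not supplied by the E. coli strain, then express it from a constitutive promoter validated in P. putida, such as Pem7, with a suitable ribosome binding site.
- Repression works, but the remaining leak is enough. Weaken the dCas9 ribosome binding site or integrate the cassette in single copy with mini-Tn7. A plasmid that is low-copy in E. coli may not be so in the new host.
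- Transcription bypasses TetR. Put a strong terminator upstream of PtetA to stop readthrough, or replace the leader if it contains a cryptic promoter.

To distinguish them, measure dCas9 by RT-qPCR or western blot with and without aTc, in the non-targeting strain. Strong induction from a low baseline means the switch works and residual leak is the problem. High expression in both conditions means failed repression or bypass, and lowering dCas9 output alone will not restore the switch. If extra TetR from a compatible plasmid restores control, repressor was limiting.

For the next build, I would combine stronger tetR expression (or a Tet cassette already validated in P. putida), an upstream terminator and two or three weaker dCas9 ribosome binding sites. Test with a guide against a nonessential gene or chromosomal GFP at 0, 10, 50 and 200 ng/mL aTc. Pick the version whose uninduced expression matches the non-targeting control while still giving strong induced knockdown. Use fresh transformants, since chronic silencing can select for suppressors.

If leak persists, make the guide inducible as well, using a different regulator, or move dCas9 to RhaRS/PrhaB, which is usually tight in P. putida.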